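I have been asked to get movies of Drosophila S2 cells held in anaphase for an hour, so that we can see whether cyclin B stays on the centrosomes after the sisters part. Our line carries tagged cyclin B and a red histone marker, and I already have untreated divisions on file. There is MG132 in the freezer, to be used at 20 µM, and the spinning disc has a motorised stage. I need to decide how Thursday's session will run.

I cannot wait for separation before pipetting, because MG132 acts so slowly in S2 cells that they would exit normally. That timing suits human U2OS and RPE1 cells. Nor can I predict onset far enough ahead, so I will mark many metaphases, take a baseline, dose the dish and note the time. Revisiting each position every five minutes, I will keep cells entering anaphase about 30–60 minutes after dosing. Earlier ones should exit, and some will never leave metaphase. I will book over two hours and check that chromatids stay separated and condensed, since this window rests on few cells.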